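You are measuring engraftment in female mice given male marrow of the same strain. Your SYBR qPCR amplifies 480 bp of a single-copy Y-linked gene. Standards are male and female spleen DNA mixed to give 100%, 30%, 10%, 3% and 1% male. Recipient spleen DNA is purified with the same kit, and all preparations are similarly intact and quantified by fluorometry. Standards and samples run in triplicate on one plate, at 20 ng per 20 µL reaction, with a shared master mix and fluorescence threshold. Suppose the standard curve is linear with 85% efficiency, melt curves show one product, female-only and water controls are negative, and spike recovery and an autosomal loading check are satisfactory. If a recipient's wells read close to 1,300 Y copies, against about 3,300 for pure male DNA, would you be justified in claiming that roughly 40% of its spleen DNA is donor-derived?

A diploid mouse cell holds about 6 pg of DNA, so 20 ng represents roughly 3,300 cells, each with one copy of the target if male. The pure male value therefore makes sense, and 1,300 divided by 3,300 is about 39%. That falls between my 30% and 100% standards, with far too many copies per well for random sampling to matter much.

SYBR Green lights up any double-stranded DNA, so primer dimers or a product from the female genome could inflate the estimate. The single melt product and negative female control argue strongly against both, and the clean water wells make reagent contamination unlikely. A 480 bp product binds more dye than a short one, but my standards make the same product and are read at the same threshold, so that effect cancels.

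Could I be undercounting? A long target is vulnerable to broken template, which fluorometry would still count as DNA. That would matter if the recipient preparation were more fragmented than the standards, but they are similarly intact and come from the same tissue and kit. Satisfactory spike recovery makes inhibition unlikely, and the autosomal check shows that I loaded comparable amounts of amplifiable DNA.

The 85% efficiency would mislead me if I assumed a doubling in every cycle. I am instead reading from a linear curve run on the same plate with the same master mix, so the actual efficiency is already built in. At that efficiency, my sample should cross the threshold about one and a half cycles after pure male DNA. An error of 0.2 cycles would move the estimate to about 35% or 44%, which gives me a sense of the precision to expect. Even an error in the absolute copy numbers would cancel, because the standards are defined as proportions of male DNA.

The recipient is female, so the graft is the only reasonable source of this much Y sequence. I would confidently report that roughly 40% of its spleen DNA is donor-derived, without changing or repeating the assay.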